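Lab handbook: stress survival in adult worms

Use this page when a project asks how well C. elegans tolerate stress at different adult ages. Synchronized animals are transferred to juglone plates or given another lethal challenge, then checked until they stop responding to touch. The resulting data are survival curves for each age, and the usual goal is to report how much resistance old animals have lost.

1. Test days 1, 3, 5, 8 and 12, and measure loss from whichever age survives best. Resistance can rise first. On acute juglone it may crest around day 3, with day 1 below even day 12, so endpoints alone can hide the decline.
2. Pilot your dose and log hours since the final molt. Labs disagree about early trends, and the juglone reversal has only one laboratory behind it.
3. Expose staggered cohorts together on one fresh batch, so plate differences cannot mimic aging. Count hourly, using at least three biological replicates of twenty per age.
4. Give 25 µM FUdR from adulthood to stop internal hatching. Repeat early juglone and heat tests without it, because it can alter survival.
5. Add 2–4 mM paraquat, counted daily, and heat, because each stressor has its own age curve. Report a juglone-only reversal as assay-specific.
6. Repeat surprises before explaining them. Higher juglone uptake in young worms is untested, and defenses may really strengthen: resistance to severe peroxide can rise even when feeding is impaired.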